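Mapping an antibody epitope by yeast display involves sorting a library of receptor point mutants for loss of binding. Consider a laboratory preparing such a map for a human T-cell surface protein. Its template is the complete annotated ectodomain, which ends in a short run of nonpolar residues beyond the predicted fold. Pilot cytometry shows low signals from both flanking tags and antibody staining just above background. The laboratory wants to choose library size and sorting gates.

Signals in such a pilot arise only from fusions that have passed through the secretory pathway to the surface. Hydrophobic residues outside the fold, whether from a membrane-proximal stretch or a native signal peptide, probably cause the whole fusion to aggregate and be retained. Both tags can then be weak, with conformational binding nearly absent.

A loss-of-binding map needs a parent with plenty of binding to lose. With this template, epitope mutants would be nearly indistinguishable from wild type, however large the library or careful the gates.

The boundaries must therefore be settled first. Build a version without the nonpolar run, retaining structural cysteines and required epitopes. Measure both tags and two conformational antibodies in three independent inductions, and divide each geometric mean by the trimmed value. The effect is established for only one protein, so choose the template from these measurements. If trimming restores display but leaves binding weak, stabilize the trimmed domain before mapping. Then size the library for the chosen template and set gates on its binding relative to display.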